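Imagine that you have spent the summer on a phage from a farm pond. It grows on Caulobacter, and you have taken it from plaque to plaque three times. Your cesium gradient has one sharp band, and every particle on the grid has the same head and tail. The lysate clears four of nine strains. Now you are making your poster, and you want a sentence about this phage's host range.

What can you honestly write? You can say that the stock shows one morphotype, clears four strains and may contain several phages.

Think about what each step told you. The gradient sorted by density, and the microscope showed shape. Two different phages can share both. Picking plaques assumes that they go their separate ways, yet a pair can stay together through all three rounds. We have too little evidence to say how often, or why. If it happened here, your four strains might be two host lists added together.

So, before you say "one phage," count genomes. Treat the assayed stock with nuclease, extract the particle DNA, sequence deeply and assemble every clean read de novo. Look at all the viral contigs, because keeping only the best one throws the answer away. If one genome accounts for essentially all viral reads, you have one phage, within your detection limit. If you find several, make specific primers for each and test lysates from fresh single plaques. Grow and resequence any with just one marker. If the markers never part, your poster describes co-occurring phages.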